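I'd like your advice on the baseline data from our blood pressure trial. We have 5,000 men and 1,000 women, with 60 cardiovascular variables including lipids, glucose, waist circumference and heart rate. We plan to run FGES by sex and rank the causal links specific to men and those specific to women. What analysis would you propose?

Most people would start by sampling 1,000 men, hoping to remove links that look male-specific only because men are more numerous. For the larger group's unique links, though, that doesn't raise the area under the ROC curve (AUROC). Give each list its own scheme.

For men's links, repeatedly draw 5,000 men and 1,000 women with replacement, fit FGES, and rank by male minus female edge frequency. Faint shared links that go undetected in women can still score well.

For women's links, keep their bootstrap graphs, repeatedly draw 1,000 men without replacement, and rank by female minus male frequency. Matching helps AUROC in this direction, although precision-recall performance sometimes suffers.

The biomedical evidence rests on artificially created differences, and real sex differences might behave otherwise. Try both schemes on a five-to-one split of the men, shuffling a few different variables in each part and scoring against graphs from all the men shuffled correspondingly. Follow with trial-like simulations at 5,000 and 1,000. Use the two-scheme plan unless one scheme ties or wins both ways, in which case use that one.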